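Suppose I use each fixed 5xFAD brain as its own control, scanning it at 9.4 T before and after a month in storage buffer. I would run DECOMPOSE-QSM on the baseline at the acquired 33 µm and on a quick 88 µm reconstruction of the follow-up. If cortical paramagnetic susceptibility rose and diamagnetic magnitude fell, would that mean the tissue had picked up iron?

I could get that result with no change in the tissue at all. Downsampling and reprocessing fixed amyloid cortex moves the two components in exactly those directions, and pairing does nothing to cancel it.

I need to crop the baseline k-space to 88 µm, preserving the field of view, and repeat the same unwrapping, background removal, inversion and decomposition. Comparing identical regions in the two baseline versions will reveal what voxel size contributes. I will consider a storage effect only if a difference remains with both time points at 88 µm.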